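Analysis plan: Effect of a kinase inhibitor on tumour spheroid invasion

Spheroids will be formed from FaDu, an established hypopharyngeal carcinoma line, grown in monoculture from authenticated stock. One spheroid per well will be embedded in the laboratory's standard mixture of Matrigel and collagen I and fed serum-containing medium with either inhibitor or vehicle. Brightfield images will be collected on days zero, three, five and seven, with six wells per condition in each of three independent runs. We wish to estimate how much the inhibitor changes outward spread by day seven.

Retain the standard Matrigel and collagen I gel with its usual medium, and analyse change in spheroid area as planned. Collagen becomes a liability when a dense tumour culture carries its own fibroblasts, which can contract the gel to destruction in about five days and make shrinkage look like drug activity. Such cultures call for pure Matrigel, with invasion driven by the medium. These spheroids consist of a carcinoma line alone, so there are no fibroblasts to cause that failure and no reason to reformulate the assay.

1. Assign inhibitor and vehicle to wells at random within each plate, keeping the solvent concentration equal, so that plate position is not confused with treatment.
2. Apply routine quality criteria to the day-zero images. Exclude wells with a missing or fragmented spheroid, an obscuring bubble or a spheroid touching the plastic. Report any later losses by condition.
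3. Segment all images using the same settings, with treatment labels concealed. Include the core and all connected protrusions in the outline.
4. For each well, divide day-seven area by day-zero area and take the natural logarithm. This is the primary outcome and allows for differences in starting size.
5. Average that outcome by condition within each run, and subtract the vehicle mean from the inhibitor mean. The independent runs are the replicates, since wells within a run share one cell preparation.
6. Calculate the mean of these differences and its 95% confidence interval using the t distribution with two degrees of freedom. Exponentiate to express the effect as a ratio, and show each run individually.
7. Calculate perimeter²/(4π × area) as a secondary outcome, and plot the intermediate days descriptively.

A ratio below one will be read as reduced spread under the inhibitor. Because area reflects proliferation as well as invasion, any claim specifically about invasion will also require fewer protrusions or a smoother outline.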